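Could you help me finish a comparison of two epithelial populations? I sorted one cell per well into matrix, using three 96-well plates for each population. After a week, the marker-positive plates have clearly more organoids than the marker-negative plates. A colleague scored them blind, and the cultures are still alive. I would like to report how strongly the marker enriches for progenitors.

Keep those cultures unfixed, because you need to test the wells where nothing seems to have grown. If marker-negative progenitors make smaller clones, more will escape notice, and equal frequencies will look like enrichment. A blinded observer misses them too.

1. Save the visual score for each well.
2. Dissociate all wells individually, whatever their appearance, and transfer each to a secondary colony assay that supports both populations. Use the whole harvest where you saw little or nothing, and a known fraction of large organoids.
3. Divide the number of wells giving epithelial colonies by the number tested. Compare these frequencies to assess enrichment.
4. For each positive well, divide colonies by the fraction plated. Present the median and spread separately as output per clone.

If that is too many dishes, sample visible and blank wells at random. Weight each group's positive rate by its share of the original wells, then add the two.

Should the frequency gap close while the output gap remains, your marker identifies more productive progenitors without enriching for their number.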